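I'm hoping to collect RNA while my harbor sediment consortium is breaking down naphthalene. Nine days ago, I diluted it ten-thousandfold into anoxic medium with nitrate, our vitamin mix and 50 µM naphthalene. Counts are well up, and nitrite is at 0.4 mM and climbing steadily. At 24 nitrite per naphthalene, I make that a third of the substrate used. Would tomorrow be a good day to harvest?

Nitrite records nitrate reduction with any available donor, and in a heavily diluted community, the first organisms to grow may leave your substrate untouched. Your naphthalene is probably mostly still there, so tomorrow's RNA could reflect growth on additives.

1. Measure naphthalene directly in many replicates before harvesting, using uninoculated bottles to account for physical losses.
2. Run naphthalene-free and vitamin-free controls. Comparable nitrite without naphthalene indicates other donors, however dilute the additives seem.
3. Plot nitrite against nitrate consumed. Watch for a bend below one-for-one accumulation, and check whether naphthalene loss begins there.
4. Assuming denitrification, calculate electrons accepted as 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). Compare the excess over substrate-free bottles with 48 per naphthalene lost, allowing for biomass.
5. Harvest each bottle when its measured naphthalene is falling, whatever its age or density.

This expectation comes from benzene enrichments, and the vitamins' role is unproven. Your controls and direct measurements will show whether it holds for your consortium.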